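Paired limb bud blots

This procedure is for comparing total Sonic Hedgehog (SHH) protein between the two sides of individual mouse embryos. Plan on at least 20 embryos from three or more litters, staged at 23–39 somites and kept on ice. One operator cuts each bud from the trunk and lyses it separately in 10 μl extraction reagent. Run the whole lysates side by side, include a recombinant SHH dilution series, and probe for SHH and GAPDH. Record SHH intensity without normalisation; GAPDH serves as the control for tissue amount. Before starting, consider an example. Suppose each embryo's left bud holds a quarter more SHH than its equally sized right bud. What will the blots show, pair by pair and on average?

The left SHH band will average about 1.25 times the right, while GAPDH will be about equal. Individual pairs will scatter around that value, and a few may look equal or reversed, especially in the youngest embryos, whose bands may be too faint to measure.

Each lane holds a whole bud, so intensity follows SHH per bud within the linear range of the recombinant series. Adjacent lanes share antibody, exposure and similar transfer conditions.

Could the cut itself distort the comparison? The notochord, floor plate and gut make SHH, but lie well medial to a cut at the base of the bud. The limb's own source lies in its posterior margin and comes away with an intact bud. Occasional slips add scatter, but erasing this difference would require losing a fifth of the SHH consistently from the left, which is unlikely with the same landmarks used on both sides.

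If ratios scatter by roughly 20%, twenty measurable pairs give a standard error near 5%, enough to show the left-sided excess clearly.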